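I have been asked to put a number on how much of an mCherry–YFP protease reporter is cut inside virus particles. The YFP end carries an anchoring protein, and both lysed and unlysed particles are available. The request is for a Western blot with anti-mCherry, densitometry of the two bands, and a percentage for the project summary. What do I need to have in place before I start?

The arithmetic is easy: product over product plus precursor. What matters is which half I detect. In this kind of lysate, the answer from anti-mCherry comes out several times smaller than the answer from anti-GFP on the same material. Doing only what was requested could lead me to describe substantial cleavage as negligible.

First on my list, then, is anti-GFP for the YFP half. A partly cut sample goes into two lanes, one per antibody, and I work out the fraction for each without saturating the bands. The fragments are made one for one, so the fractions ought to match. A large shortfall on the mCherry side tells me my blot has the problem.

Second is a measurement that skips transfer. I'll image mCherry leaving permeabilized particles, where uncut molecules stay anchored. That readout agrees better with the anti-GFP figure, though I can't treat either as a calibrated true value.

The summary will give the anti-GFP estimate beside the release result. I'll keep the mCherry ratio for broad trends among samples blotted alike.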